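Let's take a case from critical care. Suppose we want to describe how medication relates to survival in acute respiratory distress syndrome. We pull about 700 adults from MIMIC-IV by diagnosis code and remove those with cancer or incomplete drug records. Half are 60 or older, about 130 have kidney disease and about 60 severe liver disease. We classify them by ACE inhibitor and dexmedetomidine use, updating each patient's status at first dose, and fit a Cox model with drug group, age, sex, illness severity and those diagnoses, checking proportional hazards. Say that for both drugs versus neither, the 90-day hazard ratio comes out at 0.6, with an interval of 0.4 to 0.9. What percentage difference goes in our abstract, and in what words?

The percentage comes from one minus the hazard ratio, so 0.6 corresponds to a 40% lower hazard, and the interval of 0.4 to 0.9 to a hazard between 10% and 60% lower. This compares death rates among patients still alive at a given time. It is not a 40-point gain in survival or exactly a 40% fall in the proportion dead by day 90.

One concern is that patients given both drugs might be younger or have less kidney or liver disease. Such imbalances could distort a crude comparison considerably, but all three factors are already in the model, along with illness severity. To explain the estimate, what remains after adjustment would have to lower the hazard by 40%, which is unlikely for these variables alone. Likewise, patients must survive long enough to receive both drugs, but updating status at first dose assigns that waiting time to the correct earlier group and avoids immortal time bias.

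Prescribing also follows the clinical course. ACE inhibitors tend to be started once blood pressure and renal function permit, and dexmedetomidine is often used as sedation is lightened. Recovery that a baseline severity score misses could therefore account for much of the association. That would undermine a claim that the drugs prevent deaths, but the stated aim is to describe how medication relates to survival, and the estimate does that.

The figure for the abstract is 40%. Assuming a 95% interval, suitable wording is: "Among adults with ARDS and without cancer, use of both an ACE inhibitor and dexmedetomidine, modelled as a time-varying exposure, was associated with a 40% lower adjusted hazard of death over 90 days compared with use of neither (hazard ratio 0.6, 95% CI 0.4 to 0.9)."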